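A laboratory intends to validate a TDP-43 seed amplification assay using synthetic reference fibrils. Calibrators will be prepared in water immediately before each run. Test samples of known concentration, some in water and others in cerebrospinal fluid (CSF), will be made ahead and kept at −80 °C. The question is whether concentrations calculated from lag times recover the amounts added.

Start with a calibration line, t = A − B log₁₀(m), where t is lag and m is seed mass. If a sample's preparation advances its lag by s(m), inversion gives

estimated mass / true mass = 10^[s(m)/B].

Recovery thus reflects preparation as well as assay accuracy. An advance of about a third of B doubles the estimate, and if s varies with mass, no single offset restores the curve.

Such shifts occur with recombinant alpha-synuclein. In one RT-QuIC system, freezing water dilutions shortens lags, chiefly at low concentrations, while CSF dilutions remain apparently stable. CSF itself speeds or inhibits that protein's seeding depending on the assay. Whether TDP-43 behaves similarly needs measuring.

To estimate s, halve a low and a high calibrator and freeze one half once, holding tubes, mixing and liquid time constant. Run triplicates on one plate with unseeded controls, and subtract the frozen lag from the fresh lag. Confirm on a second day any difference larger than the replicate spread. Separately, put one low dose into several donors' seed-negative CSF, beside water, to see how approximate comparisons between donors will be.

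For this validation, calculate recovery against calibrators that share each test sample's diluent and freezing history.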